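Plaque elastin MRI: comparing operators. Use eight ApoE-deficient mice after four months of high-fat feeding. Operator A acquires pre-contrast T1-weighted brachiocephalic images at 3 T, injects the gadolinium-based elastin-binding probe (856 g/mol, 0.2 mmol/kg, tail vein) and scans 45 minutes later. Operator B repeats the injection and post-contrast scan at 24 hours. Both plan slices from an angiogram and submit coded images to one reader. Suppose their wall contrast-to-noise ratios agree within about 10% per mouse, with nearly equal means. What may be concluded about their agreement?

I first ask what differs between the two scans besides the operator. B always goes second, in a mouse dosed the day before. The plaque itself will hardly change in a day, but leftover probe would add to B's signal, and that error would not cancel because the order is never reversed.

How much could remain? At 856 g/mol, the probe is small enough for rapid renal filtration, with a plasma half-life in mice of roughly tens of minutes. Its binding to elastin is reversible, so wall signal should decay over hours once the blood clears, even though elastin itself is long-lived. For a tenth of the first enhancement to survive, the wall half-life would have to be about seven hours. A rough estimate of two to four hours leaves 2% or less. The nearly equal means also fit washout, since appreciable residue should make B read higher unless B happened to have a matching bias downwards.

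Could saturated binding sites hide the residue and force agreement? That would require most sites to remain occupied for a day, which is unlikely for a small, reversible ligand of such an abundant target. It also would not conceal differences in slice placement or coil positioning. A pre-contrast scan by B would document washout directly, but I don't need one to make sense of this result.

Finally, both sets share one reader, so that person's habits in outlining the wall largely cancel. This suits a comparison of operators, although it leaves agreement between readers untested.

I would conclude that these two operators reproduce the injection, planning and acquisition well, agreeing within about 10% per mouse with no evident systematic bias in these four-month plaques. That figure includes day-to-day and reading noise, so the operators' own contribution is probably smaller.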